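Along the edge of an embryo's limb bud runs a thin ridge of tissue. Stain it darkly for a gene, warp the scan onto a reference embryo, and the signal sinks into the layer below. Blur and obscured landmarks are probably both responsible. You would think that the deeper cells expressed a gene belonging to their neighbours.

Now take a purified photosystem, a light-harvesting assembly of proteins and pigments. Stray carotenoid rides on its outside, and a spectrum adds that to the pigments within. If a mutant preparation carries more, you might announce that the mutation adds pigment, until further gentle purification erases the difference. Neither measurement distinguishes having something from touching it.

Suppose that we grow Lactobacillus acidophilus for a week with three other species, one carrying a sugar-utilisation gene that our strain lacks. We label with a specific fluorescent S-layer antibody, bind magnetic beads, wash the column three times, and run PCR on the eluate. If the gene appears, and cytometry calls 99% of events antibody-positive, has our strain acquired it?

We would be inferring that a gene is inside a cell because the two arrive together. But a donor stuck to that cell would arrive too, like the carotenoid, and its gene would be assigned next door, like the ridge's signal. Attached species can each amount to around 1% of the target count, which is ample for PCR. Cytometry offers little comfort, since a mixed clump registers as one positive event. We could report gene transfer where none occurred.

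So even a specific antibody captures adhering species, and here, unlike with the photosystem, another round of separation is unlikely to shed them. The attachment probably involves surface proteins. Once antibody and beads are bound, remove any serum and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, then run the column. This can free the neighbours while fluorescence and capture survive, though you should check recovery against an untreated portion for your own antibody. Then plate the digested eluate, and claim acquisition only if purified, identified L. acidophilus colonies still carry the gene.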